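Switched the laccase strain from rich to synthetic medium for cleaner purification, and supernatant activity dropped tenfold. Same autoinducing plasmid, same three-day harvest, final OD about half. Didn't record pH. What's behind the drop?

My best bet is weak autoinduction, with acidification adding to the loss. If the promoter is ADH2, it can work well in rich medium yet stay weak after glucose runs out in synthetic, and halved biomass explains only twofold. Unbuffered cultures can also drop below pH 3, which can inactivate laccase. Copper shortage comes next, as yeast nitrogen base contains very little.

Measure the pH of any leftover supernatant. Then compare 100 mM MES at pH 6, 0.1 to 0.25 mM copper sulfate, and both, with and without 0.5 to 1% casamino acids (unsuitable for LEU2 or HIS3 selection). Assay daily alongside a rich control. Little protein on a blot suggests poor production or degradation, whereas a normal band suggests inactive enzyme.

If activity stays low, use a TEF1 promoter, or keep autoinduction by trying SSA1, which rises as glucose runs out and peaks around day two. Otherwise, return to rich medium and diafilter before purification.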